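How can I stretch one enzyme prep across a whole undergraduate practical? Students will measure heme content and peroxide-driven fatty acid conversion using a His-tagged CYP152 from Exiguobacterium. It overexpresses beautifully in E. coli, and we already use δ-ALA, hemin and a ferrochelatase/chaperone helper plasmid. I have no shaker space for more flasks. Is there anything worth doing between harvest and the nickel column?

Add hemin to the cleared lysate. Cells making this much CYP152 can leave about half of it without heme despite supplementation, and the column cannot fix that. Use 1 mg hemin for every 50 mg of total lysate protein, wait 16 hours (cold and dark is prudent), then centrifuge, purify and desalt. You can hope for roughly 75% loading and half again as much heme-containing enzyme from the same flasks. Your homolog may behave differently, so compare heme per protein and activity with an untreated portion before term starts.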